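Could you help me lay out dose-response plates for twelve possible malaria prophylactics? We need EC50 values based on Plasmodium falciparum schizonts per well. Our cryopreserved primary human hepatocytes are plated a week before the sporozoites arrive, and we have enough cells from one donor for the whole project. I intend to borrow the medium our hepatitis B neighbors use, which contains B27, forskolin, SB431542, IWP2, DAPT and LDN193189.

Spend your first plates on the medium, since low control counts make every EC50 imprecise. Your neighbors' formula preserves differentiation, but it is unlikely to beat plain B27 medium for schizont numbers and may well do worse. Having helpful ingredients does not make it a helpful blend.

1. Use serum-free Williams' E plus B27 as the reference. Add 10 µM SB431542 to one arm and 5 µM DAPT to another, because each improves counts. IWP2 mainly affects growth and maturation.
2. Apply these from the day after seeding, renew them daily, and restore them after the three-hour inoculation.
3. Count schizonts and host nuclei five and seven days later. Run at least three independent experiments, sharing one sporozoite batch within each. The evidence for these additives is modest, so let your counts decide.
4. Do not simply pool the two, as that pairing is untested. Accept it only if it surpasses the reference and the better single additive side by side.
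5. Run your dilution series in the winner. Calculate inhibition as 100 × (1 − treated count / mean vehicle count), then fit the curves.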